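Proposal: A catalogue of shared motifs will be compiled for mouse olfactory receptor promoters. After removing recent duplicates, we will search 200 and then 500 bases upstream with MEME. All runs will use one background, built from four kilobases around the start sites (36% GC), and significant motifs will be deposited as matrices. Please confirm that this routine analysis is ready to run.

Review: Every candidate must get past a single filter tuned to the sample's own bias. A filter of that kind cannot easily tell incidental resemblance from a meaningful signal with the same makeup, and tends to discard both.

With AT-rich DNA setting the expectation, modestly enriched homeodomain sites are liable to miss significance at either window length. The catalogue would look clean while under-representing real AT-rich motifs.

It needs one revision before running. Duplicate each search with a genome-wide mouse promoter background, which can recover those motifs, and keep the union of the results, since either model may lose something. Move the control for composition to a later stage. Test every candidate against 10,000 dinucleotide-preserving shuffles, against an equally long adjacent upstream window, and for conservation above the remaining promoter bases. Correct for the number of candidates, and deposit all three results with each matrix.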